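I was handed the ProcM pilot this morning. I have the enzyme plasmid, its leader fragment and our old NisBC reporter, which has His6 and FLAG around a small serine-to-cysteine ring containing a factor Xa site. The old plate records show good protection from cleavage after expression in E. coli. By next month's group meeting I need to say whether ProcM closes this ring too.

Ordinarily I would swap leader and enzyme and keep the core, but a negative could then make working ProcM look dead. My tags are substrate too, and NisBC accepting acidic FLAG doesn't mean ProcM will, however promiscuous it is.

I'll build a version with the more neutral HA and run it beside FLAG, both behind the new leader. For each, I'll express digested signal as a percentage of mock and compare that with a no-enzyme culture. The charge explanation is unproven, so I'll let that pair decide my tag.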